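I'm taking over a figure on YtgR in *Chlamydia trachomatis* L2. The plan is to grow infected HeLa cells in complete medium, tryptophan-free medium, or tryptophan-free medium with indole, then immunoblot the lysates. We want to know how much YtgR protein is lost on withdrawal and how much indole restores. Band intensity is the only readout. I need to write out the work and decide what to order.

My first question is whether the medium will do the job. It wouldn't be enough to support a negative about *ytgCR* polarity. Withdrawal induces *trpRBA* without lowering that transcript's 3′:5′ ratio, so for an RNA experiment of that kind I'd add a condition with 120 µM indolmycin. But this figure measures protein, and both YtgR loss and its rescue by indole occur in plain tryptophan-free medium. The planned conditions fit the question.

1. I'll seed one batch of HeLa cells and infect all test wells from one inoculum. An uninfected well will reveal any host bands that the antibody recognizes.
2. At the medium change, I'll rinse every well and add its assigned medium. I'll use dialyzed serum throughout, since ordinary serum contains tryptophan.
3. The rescue wells will get indole, which L2 can convert to tryptophan. The others will get the same volume of solvent.
4. I'll harvest all conditions together into lysis buffer with protease inhibitors, so that they match in age and handling.
5. I'll run each set on one gel, transfer it, and probe for YtgR and a chlamydial loading control. Starved cultures can contain less bacterial material, and a host protein wouldn't correct for that.
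6. I'll use a lysate dilution series to check that the bands are within the linear range. Then I'll subtract background, divide YtgR by the loading control, and express each value relative to complete medium.
7. I'll do three independent infections and plot each one. Comparing withdrawal with complete medium will give the loss, and comparing indole with withdrawal will give the recovery.

The legend will describe these as changes in protein abundance. I'm going ahead with the three conditions as planned, and ordering medium, dialyzed serum and indole.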